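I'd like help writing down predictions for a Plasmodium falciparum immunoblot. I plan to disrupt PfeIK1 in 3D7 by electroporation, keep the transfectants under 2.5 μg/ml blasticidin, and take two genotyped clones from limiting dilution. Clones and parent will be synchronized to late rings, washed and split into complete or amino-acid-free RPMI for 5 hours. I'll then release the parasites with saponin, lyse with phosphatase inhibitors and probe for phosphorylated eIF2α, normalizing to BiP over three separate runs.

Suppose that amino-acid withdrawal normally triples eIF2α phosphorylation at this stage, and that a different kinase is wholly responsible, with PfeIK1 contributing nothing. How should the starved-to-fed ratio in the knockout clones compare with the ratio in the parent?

If another kinase is wholly responsible, removing PfeIK1 leaves the starvation pathway intact, so any difference would have to come from how the clones were made or handled.

Blasticidin is the main candidate, since it inhibits translation and only the transfectants encounter it. Residual inhibition could raise basal eIF2α phosphorylation or spare amino acids, compressing the ratio. However, resistant clones express a deaminase that inactivates the drug, they grow under selection, and they are washed before the five-hour incubation. Erasing a threefold response would require substantial continuing inhibition or nearly tripled basal phosphorylation, and neither is likely. Both assay media should be drug-free.

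Selection or cloning could also fix an unrelated change, such as reduced nutrient-channel permeability. That would have to alter amino-acid depletion substantially over five hours in both clones, which is unlikely in lines carrying the resistance enzyme. Electroporation itself lies many generations in the past, and synchronisation limits stage differences.

The prediction is therefore a starved-to-fed ratio of about three in the parent and in both knockout clones, after normalisation to BiP. The knockout ratio divided by the parental ratio should be close to one, within ordinary blot variation.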